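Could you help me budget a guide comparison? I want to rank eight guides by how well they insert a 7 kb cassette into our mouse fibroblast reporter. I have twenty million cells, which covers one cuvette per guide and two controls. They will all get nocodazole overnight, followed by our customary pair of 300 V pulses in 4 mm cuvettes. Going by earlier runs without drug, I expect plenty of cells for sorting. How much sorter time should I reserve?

Hold the booking, because arrest makes fibroblasts so pulse-sensitive that you could lose most of every sample. Expand some spare cells first. Give them 15 hours of drug, then compare 250 V with 300 V and no pulse, counting live transfected cells the next day. Better still, try skipping pretreatment, which gains little, and put 70 µg/ml nocodazole into the cuvette at your customary voltage. Apparent insertion may roughly quadruple, but evidence is narrow and reports conflict, so check against DMSO alone. Reserve sorter time from the winning condition's yield.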